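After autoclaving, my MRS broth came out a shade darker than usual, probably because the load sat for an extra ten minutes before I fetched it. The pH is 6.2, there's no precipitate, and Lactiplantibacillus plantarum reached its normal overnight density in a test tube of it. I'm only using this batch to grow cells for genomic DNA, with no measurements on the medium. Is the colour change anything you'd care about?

I wouldn't care about it for this purpose. MRS darkens when its glucose reacts with amino compounds in the peptone and extracts during heating, and ten more minutes in a hot autoclave can easily add a shade. Your pH is right and the strain reaches its normal density, so you have already done the checks that matter.

Go ahead and grow your cells. Pellet them and wash once in TE or saline before lysis, as is sensible with any MRS culture, and the coloured material will leave with the supernatant.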